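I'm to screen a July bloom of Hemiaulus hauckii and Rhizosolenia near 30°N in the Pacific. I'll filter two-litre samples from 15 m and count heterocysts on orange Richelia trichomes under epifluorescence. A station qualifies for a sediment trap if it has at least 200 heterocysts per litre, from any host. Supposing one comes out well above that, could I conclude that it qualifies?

I'd be recognising a mixed population by one trait, and any members lacking that trait drop out of the total. Sugar chemists meet this when an enzyme used to detect terminal galactose leaves certain fish egg chains uncut, although they end in that very sugar.

It could well happen here. In these blooms, Richelia inside H. hauckii can fluoresce only red and be invisible on filters, so a full census takes live, crushed cells on glass. But missed symbionts mislead only if the answer depends on how many more there are, and I'm asking whether a minimum is exceeded. Every heterocyst I count is there, and hidden ones could only widen the margin.

So yes, it would qualify. I'll count the filters as planned, divide by two litres, and report that the station clears the threshold.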